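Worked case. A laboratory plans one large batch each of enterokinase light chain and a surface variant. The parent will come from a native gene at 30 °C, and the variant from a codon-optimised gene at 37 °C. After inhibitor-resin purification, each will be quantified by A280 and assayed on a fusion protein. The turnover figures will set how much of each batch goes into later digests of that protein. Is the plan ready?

Activity is being divided by a total that includes every protein molecule, working or not. Such totals overstate the useful material and make it look slow. For this enzyme, gene version and expression temperature can move apparent kcat severalfold despite inhibitor purification, probably by altering folding. Attributing a difference to the mutation would therefore require a shared gene background and temperature.

Here, however, the figures serve only to dose the batches on which they were measured. If half of a batch is inactive, its measured turnover halves and the calculated dose doubles, which is exactly what that batch requires.

The plan is ready. Express each construct as proposed, measure its activity per milligram, and dose the digests accordingly.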